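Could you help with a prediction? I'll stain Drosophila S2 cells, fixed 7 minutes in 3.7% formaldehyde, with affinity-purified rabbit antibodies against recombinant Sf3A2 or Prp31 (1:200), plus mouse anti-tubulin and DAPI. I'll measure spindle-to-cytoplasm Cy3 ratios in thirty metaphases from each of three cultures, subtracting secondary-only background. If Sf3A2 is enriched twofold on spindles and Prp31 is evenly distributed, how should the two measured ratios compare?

Sf3A2 should give the higher ratio, approaching 2, while Prp31 should be close to 1. Optical blur and cytoplasm above and below the spindle may pull the Sf3A2 value down somewhat, but ninety metaphases across three cultures should readily resolve a difference of that size.

Each ratio compares two regions of the same cell, so differences in antibody affinity and overall brightness largely cancel, and subtracting secondary-only background removes an offset that would otherwise compress the ratio.

Could the primary antibodies simply stick to spindles? To erase the difference, the Prp31 antibody would need off-target spindle binding about as strong as its whole cytoplasmic signal, or diffuse background would have to swamp the Sf3A2 signal. Neither is a reasonable default for affinity-purified antibodies at an ordinary dilution, and any mild stickiness common to rabbit IgG would affect both stains.

Draw the spindle region from the tubulin channel, exclude the chromosomes using DAPI, sample cytoplasm in the same plane, and compare the means of the three cultures.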